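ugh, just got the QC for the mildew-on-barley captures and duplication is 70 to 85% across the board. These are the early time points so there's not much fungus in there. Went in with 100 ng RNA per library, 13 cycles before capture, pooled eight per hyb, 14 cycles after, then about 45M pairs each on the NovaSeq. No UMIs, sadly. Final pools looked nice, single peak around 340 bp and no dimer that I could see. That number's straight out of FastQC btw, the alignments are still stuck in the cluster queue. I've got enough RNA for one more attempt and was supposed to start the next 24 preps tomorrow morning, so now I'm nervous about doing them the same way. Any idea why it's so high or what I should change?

Most likely you had few fungal molecules going in, and 27 total cycles plus 45M pairs meant reading them repeatedly. But FastQC can't establish that. It looks at single reads and counts abundant transcripts and leftover rRNA as duplication, so good RNA captures can score this high. I'd hold tomorrow's preps until you've checked, since a clean 340 bp peak says nothing about complexity.

Align one or two libraries to barley plus mildew, keeping multimappers so rRNA shows up, or use Salmon on a laptop for a quick look at gene detection. Once you have alignments, mark duplicates using both mates and run dupRadar. If duplication is mostly in highly expressed genes and thousands of mildew genes have useful counts, the libraries are fine and you can carry on. If weakly expressed genes are heavily duplicated too, complexity is low. If rRNA or barley dominates, check wash temperature, blockers and probe specificity. If it's rRNA and these were total RNA libraries, try poly(A) selection, since capture alone can leave a lot behind when the target is scarce. The gain varies, so check on one sample that mildew gene counts improve.

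For low complexity, more input is the main fix. Use 500 ng to 1 µg of RNA if your supply and kit allow, and drop to about 8 to 10 cycles before capture. Pool four per hyb with more of each library, grouping by fungal load while mixing treatments. Set the post-capture cycles by qPCR, aiming for roughly 10 to 12. Add UMI adapters, which are worth waiting for on a last attempt. Then sequence 10 to 15M pairs and top up only where you're still finding new molecules.

Try that on two early samples with RNA to spare before committing the rest. If you can't raise the input, recapture leftover pre-capture library in smaller pools, which helps if molecules were lost during capture. For any future harvests, epidermal peels greatly increase the mildew share.

Keep the existing data either way, and don't deduplicate it for counting, because without UMIs you'd discard real signal from abundant genes.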